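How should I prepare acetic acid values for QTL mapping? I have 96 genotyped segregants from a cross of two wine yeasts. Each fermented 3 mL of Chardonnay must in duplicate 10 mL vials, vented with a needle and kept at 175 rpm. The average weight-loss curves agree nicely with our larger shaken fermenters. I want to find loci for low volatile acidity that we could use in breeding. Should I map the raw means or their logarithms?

**Best answer:** Phenotype again first, or you may map a response to aeration. Shaking 3 mL pushes acetic acid and acetaldehyde far beyond wine concentrations, even when average CO2 curves match larger shaken fermenters. It also scatters replicates, weakening your mapping. Use 5 mL per vial without shaking, the most repeatable option tested. Increasing the fill alone is insufficient, since shaken 5 mL stays noisier and tends to depress acetic acid. Labs report mixed results, so first compare both fills shaken against 5 mL static, using four segregants with six replicates each.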